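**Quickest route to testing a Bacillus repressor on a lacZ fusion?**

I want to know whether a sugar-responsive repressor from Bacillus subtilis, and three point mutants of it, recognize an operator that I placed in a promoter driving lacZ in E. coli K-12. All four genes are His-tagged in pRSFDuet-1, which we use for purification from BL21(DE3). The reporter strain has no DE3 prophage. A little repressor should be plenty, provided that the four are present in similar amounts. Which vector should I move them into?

**Best answer**

Try the plasmids you have before spending a week moving the inserts. A high-copy T7lac vector can supply modest, IPTG-adjustable amounts of protein in E. coli that has no T7 RNA polymerase. Expecting silence or a constant leak overlooks this, and a yield that is useless for purification can be ample for a repressor. Host polymerase reading through the LacI-controlled operator might be responsible, although that is untested.

1. Confirm that the strain has no functional native lacZ, which IPTG would induce. Your repressor is foreign, but use a deletion strain if E. coli has a counterpart that binds the same operator.
2. Transform in each existing plasmid and the empty vector.
3. Grow cultures with 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM for the upper range. The closely spaced low doses matter most, since the usual purification dose could skip over your useful window.
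4. Harvest at one density, such as OD600 0.6. Run an anti-His immunoblot and normalize to total protein.
5. Pick a dose for each construct that gives the same amount of repressor. A poorly expressed mutant may need far more inducer than wild type.
6. Measure β-galactosidase at those doses, with empty vector at every one to reveal effects of IPTG itself. Uninduced cells may already contain repressor, so they cannot be your protein-free control.

Blot all four proteins, because a missing repressor looks just like one that cannot bind. Changes near the start of the gene deserve particular suspicion. Where levels will not match, compare only proteins of similar abundance.

The evidence for this approach is narrow, and neither the doses nor uniformity between cells is assured, so let your pilot decide. If the band is absent or ignores IPTG, subclone under a host-recognized promoter. If you need a true off state or very low levels, use a tightly regulated low-copy or chromosomal construct.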